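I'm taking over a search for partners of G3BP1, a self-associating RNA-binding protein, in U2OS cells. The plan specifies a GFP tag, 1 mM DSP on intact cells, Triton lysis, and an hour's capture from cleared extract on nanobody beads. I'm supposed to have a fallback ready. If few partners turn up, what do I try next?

We'll be making things stick together just before removing everything insoluble. A target bound to what is being removed tends to leave with it. Steroid assays can suffer this way: precipitating plasma proteins lowers recovery, probably because bound hormone rides down with them.

My passenger would be G3BP1, caught in crosslinked RNA and protein. A thin partner list would tempt me to add more DSP, possibly worsening the loss.

That's only a suspicion for this bait. However, a fragment of FMRP, another resident of large RNA-protein assemblies, goes mostly insoluble at 0.5–1 mM and remains extractable at 1–10 µM. Trying 500, 250 and 125 µM would miss a window that low.

So my fallback is 10 µM for 30 minutes at room temperature, flanked by doses across 0.5–100 µM, with zero and 1 mM for comparison. I'll blot matched amounts of pellet and extract for G3BP1 and its partner Caprin1. If I'm right, 1 mM should push them into the pellet, and I'll repeat the capture at the highest dose that shifts neither.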